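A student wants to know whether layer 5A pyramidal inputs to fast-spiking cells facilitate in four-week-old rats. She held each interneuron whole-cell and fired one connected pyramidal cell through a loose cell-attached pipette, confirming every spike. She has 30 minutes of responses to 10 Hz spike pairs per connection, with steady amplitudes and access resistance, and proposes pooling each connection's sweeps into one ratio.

A mean synaptic response is approximately Npq, where N counts release sites, p is release probability and q is the response to one vesicle. Let p1 and p2 be the effective probabilities at the two spikes, including any depletion. If N and q stay constant, then mean EPSP2/mean EPSP1 = (N × p2 × q)/(N × p1 × q) = p2/p1.

Pooling estimates this ratio provided the probabilities remain steady across sweeps. That condition can fail at this connection when the pyramidal cell is held whole-cell. Dialysis appears to raise p1 over 20–30 minutes, lowering the ratio and potentially hiding facilitation. Early and late sweeps then need separate treatment.

Her loose cell-attached pipette leaves the pyramidal membrane intact, so presynaptic dialysis cannot occur. She needs neither a waiting period nor partner replacement, and can pool as proposed.

For each connection, she should take all sweeps with two confirmed spikes, including release failures, and divide the mean second amplitude by the mean first. Ratios reliably above one across connections indicate facilitation at 10 Hz.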